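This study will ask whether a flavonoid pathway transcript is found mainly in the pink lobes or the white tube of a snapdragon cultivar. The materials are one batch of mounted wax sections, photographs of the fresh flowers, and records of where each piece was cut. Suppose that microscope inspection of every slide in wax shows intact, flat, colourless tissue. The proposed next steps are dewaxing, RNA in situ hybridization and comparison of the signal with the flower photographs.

Sections for hybridization come from petals that have passed through aqueous and alcoholic solutions, which can extract their soluble pigments. In snapdragon, some magenta or yellow can nevertheless remain in wax and then disappear during dewaxing and later handling, although support for this is limited. Where such colour is present, it should be photographed first. This batch has already been inspected at that stage and holds no visible pattern to record.

The slides will therefore be dewaxed and hybridized without a pigment imaging session. After development, each section will be imaged and its tissue assigned to lobe or tube from its anatomy and the cutting records. Signal will be scored for each of these regions.

The colour of each region will be taken from the photograph of the corresponding fresh flower. A lack of colour in wax will not be scored as a lack of pigment in life. Results will be reported at the level of lobe and tube, with the fresh photographs serving as the colour reference.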